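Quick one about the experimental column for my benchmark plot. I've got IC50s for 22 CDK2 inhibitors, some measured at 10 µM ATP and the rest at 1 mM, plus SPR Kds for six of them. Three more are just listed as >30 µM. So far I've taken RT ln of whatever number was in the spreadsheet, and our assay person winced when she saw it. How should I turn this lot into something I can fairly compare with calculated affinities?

Convert the IC50s to Ki first, then take ΔG = RT ln(Ki / 1 M) at the assay temperature. Your colleague probably winced because IC50 depends on ATP concentration, so your two groups are on different scales.

For ATP-competitive inhibitors, use Cheng-Prusoff: Ki = IC50 / (1 + [ATP]/Km). Ask her for the ATP Km under each assay's conditions. If it were 30 µM, for example, you would divide by 1.3 at 10 µM ATP and by 34 at 1 mM, removing an artificial gap of about 1.9 kcal/mol.

A few entries need their own treatment:

- The SPR values convert directly as RT ln(Kd / 1 M). I'd use Ki for the main column and these six as a cross-check. Agreement within two- to threefold is reasonable. If there is a consistent offset, check the Km, cyclin partner and phosphorylation state, since free CDK2 can bind quite differently from the active complex. Your simulations should match the assayed form too.
- The three >30 µM results are bounds. Apply the same correction to the limit, plot them as arrows toward weaker binding, and exclude them from RMSE and correlation. Report whether you correctly predict them to be weak.
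- Any IC50 near the active enzyme concentration needs a Morrison tight-binding fit, or a flag that the true affinity may be stronger.

If you can't get Km, analyze the two ATP groups separately, centering calculated and experimental values on their respective means within each group. The correction cancels in differences between competitive inhibitors in the same assay. Remeasuring three or four compounds at both ATP levels would then tie the groups together.

On the plot, use a different symbol for each assay and allow roughly 0.4 kcal/mol of experimental uncertainty (a factor of two) unless you have replicates. As a units check, 1 nM should give −12.3 kcal/mol at 298 K.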